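A cell biologist would naturally assume that a mutant behaves the same whichever tag it wears. Yet catalytically dead Parkin, which mostly fails to collect on damaged mitochondria, collects there when fused to a tag that pairs up. Probably the linked molecules arrive together and grip better.

Biochemists meet something similar when purifying the shell proteins CcmK3 and CcmK4 together. Tag both at the C-terminus and they seem to associate only weakly. One is probably being cut, though part of the loss is unexplained. What these cases share is a pattern: the tag helps to determine the result.

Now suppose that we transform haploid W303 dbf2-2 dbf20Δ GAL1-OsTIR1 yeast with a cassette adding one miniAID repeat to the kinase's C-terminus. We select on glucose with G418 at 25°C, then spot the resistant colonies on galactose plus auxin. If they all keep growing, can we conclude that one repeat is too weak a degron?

Notice that we are treating a tagged mutant as though it were simply the mutant. But an attachment can shift a defect either way, and when the protein is indispensable, that shift decides which cells we get to examine. Parkin's tag conceals a defect. Ours probably deepens one, in the only Dbf2-type kinase that these cells possess. So the colonies are likely to be mistargeted or to carry suppressors, and we would be judging a degron that we may never have tested.

You couldn't deduce the severity, so learn it. One C-terminal miniAID repeat kills dbf2-2 dbf20Δ cells, just as three do, with no auxin and no OsTIR1 induction. Start again by introducing CDC14-TAB6-1, a dominant allele that partly bypasses the kinase by loosening the nucleolar anchoring of Cdc14. Then add three repeats, and verify both the insertion and the dbf2-2 mutations. Spot at 30°C on 2% raffinose and 1% galactose, with and without 0.1–0.25 mM auxin, beside the untagged bypass parent. The tagged strain lives without auxin and stops proliferating with it.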